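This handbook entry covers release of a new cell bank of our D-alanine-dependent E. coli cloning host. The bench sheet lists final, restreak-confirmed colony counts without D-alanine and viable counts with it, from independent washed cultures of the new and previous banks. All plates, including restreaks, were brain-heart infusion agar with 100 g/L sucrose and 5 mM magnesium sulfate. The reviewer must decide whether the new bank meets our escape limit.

Inflating these counts to allow for burst cells would misstate the result. That loss concerns weak-walled escapees on ordinary LB, whereas these plates already provided sucrose and magnesium protection. Proceed normally.

1. Divide confirmed escapees by viable cells plated, without adjustment, because fragile cells were supported during both selection and confirmation.

2. For zero colonies, report three divided by cells plated as the 95% upper bound, because sampling can miss rare escapees.

3. Pass the bank if its upper confidence bound falls below our limit, so that the decision allows for counting uncertainty.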